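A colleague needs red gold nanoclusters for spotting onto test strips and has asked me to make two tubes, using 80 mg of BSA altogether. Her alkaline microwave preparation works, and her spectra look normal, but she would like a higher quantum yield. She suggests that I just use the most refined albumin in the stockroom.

"Refined" could mean two things. I certainly want ≥98% protein, which counts most. I don't want its fatty acids missing, because they make the clusters somewhat brighter, so non-defatted is my default.

Should the pure stock be defatted, I can do better still. Six palmitic acids per albumin is 1.85 mg for her 80 mg, or 123 µL at 15 mg/mL in ethanol, stirred into the freshly pooled product. I anticipate about a quarter more yield. That is thinly documented, so I'll first try a small aliquot beside an ethanol-only twin.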